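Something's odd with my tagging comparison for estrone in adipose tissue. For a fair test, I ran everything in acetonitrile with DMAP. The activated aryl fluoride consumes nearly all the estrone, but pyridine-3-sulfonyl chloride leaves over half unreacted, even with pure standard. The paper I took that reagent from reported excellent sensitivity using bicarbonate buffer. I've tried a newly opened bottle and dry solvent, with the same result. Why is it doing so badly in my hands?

Most likely the problem is DMAP, which suits the aryl fluoride but is a poor base for this sulfonyl chloride. Alkaline aqueous buffer generates the reactive phenoxide, whereas DMAP may be too weak to deprotonate enough estrone, though that explanation is uncertain. Your controls already argue against matrix, moisture or a bad bottle.

Run these side by side on pure standard, following the remaining estrone:

- Replace DMAP with quinuclidine, a stronger base, keeping the acetonitrile. It can match buffer for estradiol, but confirm that for estrone. Start with 2 mg/mL free base and an equal volume of 1 mg/mL reagent, for 15 minutes at 60 °C. Quinuclidine also promotes the aryl fluoride MPDNP-F, so it may serve both tags.
- Restore the buffer. Use the paper's conditions, or 50 µL of fresh 1 mg/mL reagent in acetone plus 50 µL of 0.1 M sodium bicarbonate at pH 10.5, for 15 minutes at 60 °C. High conversion confirms that the medium was the problem.
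- Add more base to your present system, about 1% triethylamine with catalytic DMAP. The reaction releases acid, and if your reagent is the hydrochloride, it consumes an extra equivalent.
- Add the sulfonyl chloride last, from a separate fresh solution, and sample at 15 and 60 minutes. Rising conversion means a slow reaction, while a plateau that lifts with more reagent means it is being consumed.

If the organic versions still stall, keep the bicarbonate and extract the derivative into MTBE to leave the salt behind. The fair comparison is each reagent under its own best conditions, judged by signal to noise in defatted adipose extract, since conversion alone does not determine sensitivity.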